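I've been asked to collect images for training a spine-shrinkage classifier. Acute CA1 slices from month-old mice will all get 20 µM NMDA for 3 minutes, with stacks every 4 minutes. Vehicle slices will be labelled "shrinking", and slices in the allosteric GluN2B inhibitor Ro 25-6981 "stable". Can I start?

Those labels equate a hampered protein with a silent one. But losing one activity can leave another running. I remember a mutant gene regulator in worms that looks inactive, yet is busy repressing its targets, as removing it reveals.

My receptors would conduct less while still binding NMDA, and GluN2B is known to signal shrinkage through its tail without conducting. Both image sets would contain shrinking spines, so the classifier would learn noise.

Since this response depends on agonist binding, and withstands Ro 25-6981 even when current drops by half, I need a glutamate-site competitor. I'll substitute 2 µM conantokin-G, added 40 minutes before the first stack and kept on until the last, and measure the small remaining volume loss before assigning labels.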